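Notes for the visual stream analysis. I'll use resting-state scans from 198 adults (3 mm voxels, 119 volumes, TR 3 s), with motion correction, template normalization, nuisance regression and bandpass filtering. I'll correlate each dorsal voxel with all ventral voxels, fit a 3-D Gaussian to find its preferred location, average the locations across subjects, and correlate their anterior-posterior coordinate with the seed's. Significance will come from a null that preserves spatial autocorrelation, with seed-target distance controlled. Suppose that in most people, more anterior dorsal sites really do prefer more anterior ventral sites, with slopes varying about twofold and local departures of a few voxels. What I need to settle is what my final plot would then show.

The main thing I would consider is whether averaging could give you an orderly map that individual brains lack. That can happen when people have qualitatively different maps, or when a minority with a strong gradient is mixed with a majority that has none. Under your supposition, though, most people share the same direction. Averaging positive slopes that differ twofold gives an intermediate positive slope, and cancelling it would require the remaining people to have much steeper reversed gradients. Independent local departures of roughly 6 to 9 mm shrink about fourteenfold across 198 people, to less than a millimetre, while any shared departures remain. The average will be tidier than any individual, but its ordering will be real.

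I would also consider the short scans. With 119 volumes and bandpass filtering, some Gaussian fits will follow noise, and their locations will tend to average towards the middle of the ventral region. If a third were uninformative, the slope would fall by roughly a third, yet the ordering would survive. Erasing it would take failure of the great majority of fits, which is unlikely for well-correlated visual areas.

Your plot should show a clear, fairly smooth rising relationship, with more anterior dorsal seeds preferring more anterior ventral locations. Expect a strong positive correlation and a slope near, or somewhat shallower than, the average individual slope, with your null assessing whether it exceeds what proximity and smoothness explain. It would fairly represent the gradient most people share, though it won't display their variation in slope or local detail.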